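Fluorescent labeling of a ubiquitin chain can slow the deubiquitinase you are trying to measure. FlAsH labeling of tetracysteine-tagged K63-linked triubiquitin impairs its cleavage by the USP54 catalytic domain, and the tag alone does not explain this. Activity therefore reads low, and if you simply add more enzyme, you risk mistaking a labeling artifact for a weak enzyme. Watch for this whenever you use labeled chains to judge activity, especially if you optimized the assay on labeled substrate alone. How the dye interferes is unknown. Chain-bound FlAsH may be responsible, although free dye carried over from labeling is another possibility.

1. For this enzyme, use TAMRA–maleimide on a single C-terminal cysteine of the proximal ubiquitin. This gives a workable substrate, although it is not established that it outperforms FlAsH chains under identical conditions.

2. To build the triubiquitin, use an acceptor ubiquitin shortened to residue 75 and extended with a cysteine and an alanine. Enzymatically join 180 µM K63-linked diubiquitin to a tenfold excess of this acceptor, and purify the product. Label with 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP for one hour at room temperature. Quench with 5 mM DTT, then remove excess dye by dialysis and size exclusion.

3. Before raising the enzyme concentration, run one Coomassie time course of labeled, tag-only and native chains side by side, with the same buffer and concentrations. For this enzyme, use 3 µM chains and 300 nM enzyme. Keep the label if the chains are cleaved at similar rates.

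TAMRA chains also work as substrates for USP53. Whether the FlAsH impairment extends to that enzyme, other deubiquitinases, the full-length protein or other assay conditions is uncertain, so run the comparison before trusting a labeled substrate there. If your FlAsH chains lag, switch to purified TAMRA chains and repeat the comparison before adding more enzyme.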